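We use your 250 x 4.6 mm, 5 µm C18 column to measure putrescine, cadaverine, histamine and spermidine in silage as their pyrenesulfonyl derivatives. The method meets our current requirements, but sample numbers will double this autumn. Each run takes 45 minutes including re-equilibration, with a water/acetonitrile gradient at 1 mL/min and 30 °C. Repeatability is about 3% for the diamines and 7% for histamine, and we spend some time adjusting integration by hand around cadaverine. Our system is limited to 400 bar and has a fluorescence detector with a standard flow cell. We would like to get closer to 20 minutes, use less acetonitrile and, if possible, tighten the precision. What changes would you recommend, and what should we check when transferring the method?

I'd move to a 100 x 3.0 mm, roughly 2.7 µm core-shell C18, with chemistry as close to your present column as possible. It should give similar efficiency in under 20 minutes and cut acetonitrile use by about 70%.

1. Start at 0.6 mL/min and 30 °C, which should be comfortably below 400 bar. Keep the same solvent percentages and multiply gradient times by about 0.3. Retain a strong wash and allow 4 to 5 minutes for re-equilibration.

2. Reduce the injection to about a fifth, typically 2 to 4 µL. Match the diluent to the starting mobile phase as far as solubility allows, and fit a guard column.

3. Use short 0.12 mm tubing, acquire at 10 Hz with a fast detector response, and check the flow cell volume. Much above 3 to 5 µL, it may cost resolution. If you can't change it, choose 100 x 4.6 mm at about 1.4 mL/min, which is equally fast but saves less solvent.

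4. Measure the dwell volume, since 1 mL now delays the gradient by 1.7 minutes. Shorten any initial hold to compensate.

5. Run histamine alone against a reagent blank on both columns. With this label it can give three peaks, probably isomers, two well before cadaverine and one just after, which may explain your manual integration. Confirm that each grows with concentration, then sum their areas in standards and samples, since using only one adds scatter if its share varies.

6. Resolve cadaverine using real silage extracts. Flatten the gradient there and compare 25, 30 and 40 °C, aiming for resolution of at least 1.5. If that fails, try replacing some acetonitrile with methanol, watching the pressure.

7. Compare six injections of one vial with six separate derivatisations. If only the separate preparations scatter, tighten pH, reagent excess and timing, as silage acids can overwhelm the buffer. A steady drift from one vial suggests instability. Add 1,7-diaminoheptane if you have no internal standard, though it tracks diamines better than histamine, which may remain less precise even after summing.

Before switching, check linearity, quantification limits, spiked recovery, carryover and stability over a full sequence. Then run about 20 varied silages by both methods against preset acceptance limits. Cadaverine may read lower if you have separated it from histamine or another interference.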